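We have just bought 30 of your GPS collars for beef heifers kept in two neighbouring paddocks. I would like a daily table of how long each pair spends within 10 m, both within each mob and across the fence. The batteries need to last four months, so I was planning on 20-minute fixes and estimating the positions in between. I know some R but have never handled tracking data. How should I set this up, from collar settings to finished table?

I'd use the fastest fix rate that lasts four months. Twenty-minute fixes give rough daily totals, and interpolation can recover some brief encounters, such as those across the fence.

1. Put all collars on one synchronised UTC schedule. Trial 5 and 10 minutes for a week and project battery life with a 25% margin, keeping 20 minutes if neither lasts.
2. Before fitting, leave collars on posts 5, 10 and 20 m apart for 48 hours to see how often GPS error misclassifies contacts.
3. Record each heifer's collar, mob and fitting time, and map the fence.
4. In R, remove duplicates, impossible jumps and handling periods, check daily fix counts, and project to UTM with sf.
5. Use spatsoc's group_times to match fixes within about two minutes, then edge_dist for pair distances.
6. For each pair and day, multiply the proportion of shared fixes within 10 m by 1,440 minutes. Keep zeros, and mark poorly covered days as missing.
7. Fit movement models in ctmm, predict every minute, avoiding long gaps, and repeat step 6 on the predictions.
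8. Compare the two estimates pair by pair. Interpolation can erase contacts within a mob, probably because smoothing each heifer separately nudges companions apart. Where minutes fall, check predicted distances at fixes showing contact, and keep the raw estimate in your analysis.
9. Export date, both heifers, shared fixes, raw and interpolated minutes, and same or different mob, giving 435 rows daily. Take mob from your records, since GPS error puts animals across fences.

At 20 minutes, weekly averages will be much steadier. If brief fence contacts matter most, add proximity loggers.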